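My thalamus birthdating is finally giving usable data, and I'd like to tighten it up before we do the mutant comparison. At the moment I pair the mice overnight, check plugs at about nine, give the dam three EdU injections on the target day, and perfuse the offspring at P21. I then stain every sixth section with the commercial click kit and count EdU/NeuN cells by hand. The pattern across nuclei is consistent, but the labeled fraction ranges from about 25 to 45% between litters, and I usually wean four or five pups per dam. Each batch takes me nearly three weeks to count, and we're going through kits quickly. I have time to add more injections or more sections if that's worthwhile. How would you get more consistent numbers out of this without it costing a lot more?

Shorten the mating window to two or three hours, and time injections from its midpoint. Overnight pairing leaves conception uncertain by half a day, which could easily explain your spread. You'll get fewer plugs per pairing, so choose females in estrus. Keep three injections at fixed intervals, dosed by weight. More frequent dosing can cost whole litters through stillbirth or abandonment, and tolerance seems to vary with embryonic day, so pilot any increase through to weaning.

Skip the extra sections and put the effort into more litters, counting two pups per genotype from each. Compare mutants with littermate controls so that timing differences largely cancel.

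Automate counting with QuPath or Cellpose, validated against your hand counts and run blind to genotype.

Replace the kit with 2 mM copper sulfate, about 5 µM dye azide and 20 mM fresh sodium ascorbate, added last, in Tris-buffered saline for 30 minutes. Compare it with the kit on adjacent sections before switching.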